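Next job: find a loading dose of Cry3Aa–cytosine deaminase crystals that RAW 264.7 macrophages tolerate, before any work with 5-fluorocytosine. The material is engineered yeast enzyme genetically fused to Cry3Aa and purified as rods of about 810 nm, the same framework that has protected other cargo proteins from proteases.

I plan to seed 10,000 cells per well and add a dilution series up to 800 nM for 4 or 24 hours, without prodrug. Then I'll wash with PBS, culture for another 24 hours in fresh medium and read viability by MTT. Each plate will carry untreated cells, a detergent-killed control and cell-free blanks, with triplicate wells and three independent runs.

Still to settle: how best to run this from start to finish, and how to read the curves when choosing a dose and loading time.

Your crystals will settle from the tube onto the cells, so resuspend before every transfer and keep volumes constant. Some will be engulfed, and the rest will wash away or stick. Could lysosomes destroy the enzyme and make it look harmless? The framework's protection of other cargo argues against rapid loss. More importantly, without prodrug the enzyme has essentially no substrate in standard medium, so active and inactive crystals should impose much the same burden. Degradation would matter for later conversion, but is unlikely to change the tolerated dose.

Next, washing can remove loosely attached live cells, and the survivors grow and reduce MTT to formazan. Overgrowth or macrophage activation could hide modest losses, while leftover rods could scatter light. These effects should be small if controls remain subconfluent and you inspect the wells and include crystal-only blanks.

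Go ahead as planned. Let cells attach overnight, add twofold dilutions from 800 nM, wash all wells gently and recover for 24 hours. Add 0.5 mg/mL MTT for 2–4 hours, aspirate without losing formazan, dissolve in DMSO and read at 570 nm. Subtract blanks and normalize to time-matched untreated cells, with detergent wells near zero. Choose the highest dose consistently retaining about 90% viability and normal morphology, preferring 4 hours if microscopy shows comparable uptake. A flat curve means tolerance up to 800 nM, and retained activity is the question for your 5-fluorocytosine experiment.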